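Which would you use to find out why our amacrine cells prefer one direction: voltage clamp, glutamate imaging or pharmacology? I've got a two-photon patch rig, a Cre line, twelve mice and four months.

I'd start with voltage clamp, because it shows whether excitation, inhibition or neither is tuned, and you can add drugs in the same recording.

1. Spend three mice on targeting and confirming tuning, using eight directions and speeds around 0.25 to 2 mm/s.
2. Use five to record near -65 and 0 mV with cesium and QX-314 inside, keeping series resistance below about 20 MΩ.
3. Keep four for follow-up. Try 10 µM gabazine if inhibition is tuned, or glutamate imaging if excitation is. Inject Cre-dependent iGluSnFR three to four weeks ahead. If individual inputs are untuned, map each with bar noise, since gradients in kinetics or receptive field size, orientation or surround could tune their sum, and somatic recordings can hide the spatial ones.

Pharmacology alone is ambiguous because it affects the whole circuit. If these are starbursts, or tuning is confined to individual dendrites, start with dendritic calcium imaging instead, since the soma averages away their preferences. Halving each retina will stretch your mice.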